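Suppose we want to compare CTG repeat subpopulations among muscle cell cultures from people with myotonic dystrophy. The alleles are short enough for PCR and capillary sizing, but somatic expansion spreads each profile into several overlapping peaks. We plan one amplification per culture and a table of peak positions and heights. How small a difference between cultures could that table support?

Amplify one extract in six to eight independent reactions at the usual input, then size and fit them identically. The need for this follows from what a trace contains.

Write a measured peak value as x = μ + e, where μ is the culture's average over many reactions and e is one reaction's deviation. For CAG repeats in R6/1 mouse striatum, e is noticeable in both height and position despite thousands of input genomes, although regular spacing survives. Whether it matters in these cultures is what the replicates will tell us.

Their standard deviation, s, estimates the spread of e. Two single measurements then differ with standard deviation √2 × s even when the cultures are identical. Averaging n independent reactions gives standard error s/√n, so reaching a target d requires n = (s/d)².

This assumes that peaks can be matched, so the practical gain could be smaller. Start with three to five reactions per culture, or n if greater, reporting means, standard deviations and detection counts and flagging inconsistent peaks. We will keep single, spot-checked reactions only if peaks recur with s far below the differences of interest.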